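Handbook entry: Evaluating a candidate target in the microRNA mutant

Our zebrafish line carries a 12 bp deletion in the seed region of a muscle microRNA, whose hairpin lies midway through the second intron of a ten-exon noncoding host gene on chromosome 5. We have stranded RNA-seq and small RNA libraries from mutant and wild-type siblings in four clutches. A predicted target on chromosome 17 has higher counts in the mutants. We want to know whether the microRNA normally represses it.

1. Test the target's gene counts between genotypes, with clutch included in the model. This comparison carries the claim, and the ordinary count table is suitable for it. Counts can mislead when a deletion removes a transcript's termination signal and lets a surviving promoter drive RNA into an adjacent gene. Here the small intronic edit leaves the host's end in place, and the target is on another chromosome, where no extended transcript could reach it.

2. Confirm loss of the normal mature microRNA in the small RNA libraries. An edited hairpin may fail to be processed or may yield an altered product, and an altered product could have targets of its own.

3. Check that the siblings were matched for stage and that general muscle markers are comparable. A developmental delay or a different proportion of muscle can shift a gene's counts without any change in its regulation.

4. Compare fold changes for genes carrying seed matches in their 3′ untranslated regions with those for similarly expressed genes lacking them. Losing a microRNA should tend to raise its targets as a group. Expect modest changes, often less than twofold.

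5. Measure the candidate by RT-qPCR in fresh clutches, using stable reference genes. Independent material shows whether the increase is reproducible.

6. Test reporters carrying the target's 3′ untranslated region with the predicted site intact or disrupted, each with and without the microRNA. Repression that requires the site supports a direct interaction, which expression data alone cannot establish.

7. Report the fold change, its confidence interval, and the adjusted P value, so readers can judge both size and certainty. If the controls hold, describe the increase as loss of normal repression. Call the gene a direct target only if the reporter agrees.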